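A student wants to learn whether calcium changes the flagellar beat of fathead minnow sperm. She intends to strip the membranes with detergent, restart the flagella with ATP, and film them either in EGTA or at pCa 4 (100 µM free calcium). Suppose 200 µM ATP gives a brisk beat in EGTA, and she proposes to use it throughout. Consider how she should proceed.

**What could her choice hide?**

In demembranated zebrafish sperm, ATP above 50 µM quickens beating in EGTA but reactivates fewer cells. At pCa 4, 150–200 µM can stop them all. Minnows may share this behavior.

**What should she compare?**

She should divide one preparation between 50 and 200 µM ATP, each with 50 µM ADP, and count the fraction beating in EGTA and in calcium.

**Which concentration should she adopt?**

She should use 50 µM throughout unless 200 µM reactivates about as many cells, or more, in both solutions.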